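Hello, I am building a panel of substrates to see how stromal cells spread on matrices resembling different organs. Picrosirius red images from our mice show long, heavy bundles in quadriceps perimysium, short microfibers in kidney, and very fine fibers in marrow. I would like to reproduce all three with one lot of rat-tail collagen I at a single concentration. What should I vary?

Vary the size of a polyethylene glycol (PEG) crowder, holding fractional volume occupancy at 100%. Choose 8 kDa for perimysium, as it bundles collagen beyond what 4 °C gelation achieves. Choose 1000 kDa for kidney, since larger chains give smaller fibers, possibly through viscosity. Leave marrow gels uncrowded, making them finest. Final PEG in mg/mL equals M/(2.52R³), using molar mass in g/mol and hydrodynamic radius in nm. Mix double-strength PEG equally with neutralized collagen, gel for an hour at 37 °C, and wash twice. Evidence is limited, so image each formulation.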